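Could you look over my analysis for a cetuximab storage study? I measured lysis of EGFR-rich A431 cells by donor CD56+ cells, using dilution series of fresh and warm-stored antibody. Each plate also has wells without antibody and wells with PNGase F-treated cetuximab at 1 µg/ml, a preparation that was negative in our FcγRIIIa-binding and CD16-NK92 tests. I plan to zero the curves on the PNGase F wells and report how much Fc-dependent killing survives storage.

Lysis in these wells comes from natural killing plus antibody-driven killing, and donor cells respond to far weaker stimulation than NK92 cells do. Your deglycosylated cetuximab may therefore kill, and zeroing on it would erase real activity. With trastuzumab, expect a roughly 200-fold rightward shift and about 40% of parental lysis by 1 µg/ml. Cetuximab needs its own measurement.

Titrate treated and intact antibody at identical concentrations within each donor. Subtract the lysis in effector-plus-target wells without antibody from every curve, and call the treated preparation silent only where it matches those wells.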